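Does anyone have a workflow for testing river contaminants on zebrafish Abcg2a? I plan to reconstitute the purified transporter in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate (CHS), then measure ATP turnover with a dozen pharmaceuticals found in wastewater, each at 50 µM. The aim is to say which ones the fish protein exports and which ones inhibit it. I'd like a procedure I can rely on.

A quick reading of that screen could report an exported pharmaceutical as a pure inhibitor. Human ABCG2 transports topotecan, yet 50 µM topotecan lowers its ATP turnover in MSP1D1 discs of 4:1 brain polar lipid to CHS by weight. In liposomes, it raises turnover. The drug may slow closure of the protein, or replace CHS as a weaker stimulator, but neither account is confirmed. Treat the reversal as something to check for in zebrafish.

1. Test two independent disc reconstitutions with vehicle, Ko143, 50 µM estrone-3-sulfate (E1S) and several topotecan concentrations, including 50 µM. This reveals whether topotecan lowers your rate, though not the reason.
2. If Ko143 has no effect, troubleshoot the preparation, remembering that these controls come from the human protein. If it inhibits and both substrates stimulate, keep the discs for initial screening and confirm by transport. If topotecan lowers the rate or leaves it level, classify in liposomes.
3. For that work, and for any contaminant that lowers disc turnover, make liposomes of 4:1 brain polar lipid to cholesterol at 100:1 lipid to protein, both by weight.
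4. Measure hydrolysis with and without 50 µM compound, using 2 mM ATP and 10 mM MgCl₂. The temperature for the human protein is 37 °C. Always use each system's own drug-free baseline, as a stimulated liposome rate can still sit below a lowered disc rate.
5. Measure the contaminant's own uptake with and without ATP. This is the direct evidence of transport, which competition cannot provide. The positive control for human ABCG2 is 50 µM E1S with tritiated tracer, 2 mM ATP and 5 mM MgCl₂ at 30 °C.

Is success guaranteed? It isn't. These conditions are workable for human ABCG2 without being shown superior to others, and you must confirm that the temperatures and controls suit the fish protein. The uptake assay also needs validating for each contaminant, so finding no uptake does not by itself exclude export.

Start with the control panel, and take every rate-lowering contaminant through both liposome assays before you name its class.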